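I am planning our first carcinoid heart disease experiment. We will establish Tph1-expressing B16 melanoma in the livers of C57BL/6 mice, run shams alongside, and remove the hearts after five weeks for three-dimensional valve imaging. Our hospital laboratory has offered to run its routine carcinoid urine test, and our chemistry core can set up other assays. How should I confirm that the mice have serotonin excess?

Make serotonin itself, measured in 24-hour urine and normalized to creatinine, your primary readout. The hospital test measures 5-HIAA, which can stay close to sham levels in these mice despite substantial right valve remodeling. Urinary serotonin can rise severalfold in the same animals. Mice may divert the excess through glucuronidation, although that has not been tested in this model.

1. Enroll about ten mice per group, expecting to keep around seven after deaths, failed collections and imaging artifacts. If possible, add a group with unmodified tumors to control for nonspecific tumor effects.
2. Establish your dilution and quantification limit with pilot sham urine. Expect trace concentrations even with tumors.
3. Put each mouse in its own metabolic cage for the 24 hours before termination, and freeze the urine promptly.
4. After thawing, centrifuge at 2,000 × g for ten minutes at 4°C, then acidify to pH 2–3.
5. Have the core quantify unconjugated serotonin by C18 HPLC with electrochemical detection and 50–5,000 nM standards. LC-MS/MS with deuterated serotonin is a reasonable alternative.
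6. Assay creatinine in the same sample, calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)], and compare with concurrent shams.
7. Plot each value against tricuspid and pulmonary valve volumes, and confirm that the left valves are spared. A correlation across pooled groups does not establish a dose response.
8. Derive any cutoff from your controls and validate it in a new cohort.

Peripheral blood may show nothing, probably because the lungs clear serotonin first. If you need evidence of selective right heart exposure, compare right ventricular and peripheral blood in separate mice, because puncture can damage the structures you will image.

Support comes from one model at one time point, and experience elsewhere is mixed. Run 5-HIAA as a secondary assay to check the pattern yourself, but do not reject the model because it is unchanged.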